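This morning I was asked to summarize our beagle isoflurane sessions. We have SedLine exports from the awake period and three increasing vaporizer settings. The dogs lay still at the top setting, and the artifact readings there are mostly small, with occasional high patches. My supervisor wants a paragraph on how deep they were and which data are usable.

Those small readings cannot exclude heavy suppression, and the high patches might be suppression that SedLine has flagged without movement. Artifact at peak suppression can average below awake levels with isoflurane or propofol but well above with sevoflurane. That difference is unexplained and thinly supported, so I must check our own dogs.

I will read raw EEG, suppression ratio and muscle activity together before judging depth. Flagged stretches stay if they are nearly flat, with quiet muscles and acceptable impedance, because dropping them would make the dogs seem lighter.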